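A plant biologist would expect an immune receptor to let go of a pathogen protein once the domain recognising it has been replaced. Yet the two can still be recovered together, because the remainder of the receptor maintains an association. A successful replacement looks like a failure.

Similarly, one expects poorly coordinated mice to cross a narrow beam slowly, but they can match normal times by crawling, so the observer must score how they cross. Both measurements accept an alternative route as though it were the original.

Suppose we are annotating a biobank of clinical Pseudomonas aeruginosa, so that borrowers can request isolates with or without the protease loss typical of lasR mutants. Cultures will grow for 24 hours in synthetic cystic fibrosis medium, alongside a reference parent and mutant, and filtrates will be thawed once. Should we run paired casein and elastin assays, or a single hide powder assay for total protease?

A total pools many contributors, so it can hold up when the ones of interest disappear. These cases match in logic, though not in mechanism.

| Case | What is lost | What may replace it | Misleading readout |
|---|---|---|---|
| Receptor | Original domain | Association elsewhere | Recovery together |
| Mouse | Walking | Crawling | Time |
| Filtrate | LasR-regulated enzymes | Other proteases (untested) | Hide digestion |

A catalogue built on hide could therefore send borrowers deficient isolates labelled intact.

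Choose the paired assays. That casein and elastin reveal the loss is an empirical finding, as is hide powder's failure in some clinical backgrounds even when the reference pair separates. Equalise filtrates by harvest OD600. Measure milk agar clearing around 30 µL disks after 16 hours at 37°C, and Elastin-Congo Red release at 495 nm after 6–18 hours. Enter "reduced" if both are low and "intact" if both persist, and list repeatable disagreements by substrate.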